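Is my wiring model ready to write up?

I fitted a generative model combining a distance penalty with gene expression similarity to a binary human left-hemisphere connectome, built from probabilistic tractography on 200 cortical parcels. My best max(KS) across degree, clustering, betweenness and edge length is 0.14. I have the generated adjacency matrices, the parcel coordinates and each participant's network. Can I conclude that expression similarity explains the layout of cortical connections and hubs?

That number cannot support the conclusion yet. It mostly reflects short-range structure, probably because short edges close the triangles that determine clustering. Relocating long edges at matched length harms it less, despite changing hub identity more. A well-scoring model can capture half or more of the short connections and miss nine in ten long ones, or worse.

Start by splitting your matrices at 30 and 90 mm. For each band, report recovery (shared edges / empirical edges) and the false fraction (generated edges absent from the data / generated edges). Add the Spearman correlation between model and empirical nodal degree.

Next, compare your participants with one another at the same density. At your resolution, expect very roughly 0.1 for max(KS) and 0.7 for degree correlation, but use your own range. Your model should reach it on both.

Finally, refit with distance alone, and with spatially smoothed random maps replacing expression. If those do equally well, your fit gives no specific support to genes.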